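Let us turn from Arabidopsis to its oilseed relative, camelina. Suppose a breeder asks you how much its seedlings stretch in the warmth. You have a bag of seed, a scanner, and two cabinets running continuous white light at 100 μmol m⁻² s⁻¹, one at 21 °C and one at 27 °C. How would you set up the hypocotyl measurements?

Most of you would germinate seeds in each cabinet and measure on day four. In Columbia Arabidopsis, that gives little response, because the photoreceptor CRY1 masks it. Choose brightness, schedule and day length together. Without long nights, either dim to about 10, or keep 100 and give four cool days before four at the test temperatures. Both work strongly, and in both, losing CRY1 actually lowers the percent response. Short days can work even in bright light. This evidence is narrow and may not hold for camelina, so pilot all three options.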